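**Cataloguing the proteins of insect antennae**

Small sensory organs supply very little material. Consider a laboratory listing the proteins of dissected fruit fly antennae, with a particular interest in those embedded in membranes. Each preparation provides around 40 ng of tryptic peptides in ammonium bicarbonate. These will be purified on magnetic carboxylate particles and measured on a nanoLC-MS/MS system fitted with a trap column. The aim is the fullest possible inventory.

Bring the digest to 0.1% mixed-length polyethylene glycol (PEG) before it meets the particles. For 14.25 µL, this takes 0.75 µL of a 2% aqueous blend containing PEG 200, 400, 600, 3000, 4000 and 8000 in equal shares. Unprotected digests lose material, probably by adsorption, and PEG especially helps hydrophobic peptides. SDS makes a poor carrier because its tolerable concentration shrinks with input, from 5% at 250 ng to around 0.1% at 10 ng.

Next, mix in 6 µL of washed particles (50 µg/µL, half hydrophilic and half hydrophobic) and 399 µL of acetonitrile. After 5 minutes standing and 2 on the magnet, draw off the liquid. Two 500 µL acetonitrile washes precede two 54 µL elutions in 2% acetonitrile. Clarify the combined eluates for 10 minutes at 20,000 × g, concentrate, acidify and inject from a vial containing 0.001% PEG 20,000.

Support for this practice is limited to plant material. For insects, first test triplicates at 0, 0.01 and 0.1% against clean, unprocessed digest, adopting the smallest dose that delivers the whole benefit.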